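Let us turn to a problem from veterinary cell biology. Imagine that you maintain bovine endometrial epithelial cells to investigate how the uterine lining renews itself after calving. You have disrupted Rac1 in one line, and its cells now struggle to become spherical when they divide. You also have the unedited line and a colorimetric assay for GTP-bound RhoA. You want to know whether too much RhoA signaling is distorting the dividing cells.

Ask yourselves which cells end up in the tube. If you scrape a growing dish, perhaps one in eight is in G2. Should those cells double their RhoA activity while the others stay unchanged, your reading rises by only an eighth. You might call that normal, even with a strong phospho-myosin band in front of you. Rac1 loss can produce just this kind of premitotic increase, so you must assay synchronized fractions beside the mixed culture.

Begin by seeding both lines to reach the same density, short of confluence, in constant serum. Divide each into three groups with a common finishing time. Your reference group gets vehicle. Your G1/S group gets two rounds of 2 mM thymidine, each lasting 16–18 hours, with an 8–9 hour break. Your G2 group, the one that matters most, gets RO-3306 at roughly 9 µM for 16–20 hours.

Those are starting values, so try them on your bovine lines first. Measure DNA content and take the shortest exposure that enriches both comparably and leaves them alive.

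Now, when do you lyse? You do it as the G2 block ends. Released mutants may race into mitosis while controls lag behind, and you would mistake a difference in phase for one of genotype. Nocodazole will not serve either, since it traps cells in mitosis, where such mutants tend to die.

Work fast on ice, assay equal protein, and compare the lines within each group across three or more independent preparations. Verify the fractions with cyclins E and B1, make sure phospho-histone H3 is low in G2, and look for death with cleaved caspase 3. Measure total RhoA and the proportion of myosin light chain phosphorylated as well.

Finally, test cause by attempting to rescue rounding with Y-27632 or 5 µM blebbistatin. Repeat that in freely cycling cells, because arrest has effects of its own. Remember that evidence for G2 specificity is limited, and your fractions must tell you whether it applies in cattle.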